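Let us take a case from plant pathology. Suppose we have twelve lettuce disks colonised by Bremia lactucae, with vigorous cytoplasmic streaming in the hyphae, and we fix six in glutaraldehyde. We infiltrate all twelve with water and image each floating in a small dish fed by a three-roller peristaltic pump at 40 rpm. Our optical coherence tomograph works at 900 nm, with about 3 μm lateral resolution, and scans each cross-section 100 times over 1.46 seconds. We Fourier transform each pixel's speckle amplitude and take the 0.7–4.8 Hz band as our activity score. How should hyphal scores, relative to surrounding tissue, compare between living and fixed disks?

Your score picks up anything that changes speckle at 0.7–4.8 Hz. In a stationary disk, streaming should make living hyphae brighter than the largely vacuolate host cells, and fixation should remove that contrast. But your disks are floating in a pumped dish. Three rollers at 40 rpm deliver 120 pulses a minute, or 2 Hz, with a harmonic at 4 Hz. Both fall inside your band, and each acquisition spans about three pulses.

Would the movement be large enough to matter? With 3 μm resolution, a sideways shift of a micrometre or two substantially changes speckle, as does comparable bobbing or tilting. An untethered disk in a small dish with pulsing inflow will probably move at least that much, and plausibly far more. Walls and other static scatterers will then fluctuate too, scoring largely according to their brightness. Normalising to surrounding tissue cannot recover the lost contrast, and registration cannot undo movement out of the scan plane.

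I therefore expect high scores throughout both living and fixed disks, with hypha-to-tissue ratios that are similar between groups and probably near one. Any streaming contribution will be largely buried, so fixation will misleadingly seem to do little. Switch the pump off during acquisition, let the liquid settle and hold each disk gently against a support. Check a fixed disk with the pump on and off, looking for the 2 Hz peak to disappear. Once the disks are still, living hyphae should score clearly above their surroundings, and fixed hyphae should fall to about background.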